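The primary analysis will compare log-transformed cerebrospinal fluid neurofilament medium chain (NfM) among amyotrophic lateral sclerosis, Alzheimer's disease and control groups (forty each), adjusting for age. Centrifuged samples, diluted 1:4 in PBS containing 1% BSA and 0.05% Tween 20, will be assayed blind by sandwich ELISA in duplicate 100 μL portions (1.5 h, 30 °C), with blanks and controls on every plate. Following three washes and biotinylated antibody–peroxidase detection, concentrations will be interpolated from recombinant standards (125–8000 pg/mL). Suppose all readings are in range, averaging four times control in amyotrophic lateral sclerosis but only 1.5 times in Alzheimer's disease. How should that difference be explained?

Let's imagine that we got the wrong answer with every blank and plate control looking fine. What could they have missed? They cannot tell us whether an individual's fluid behaves like the recombinant standard, so albumin, immunoglobulin or an antibody that bridges the reagents could alter the signal unnoticed.

We can put rough numbers on that. Cerebrospinal fluid contains around 0.2 to 0.3 mg/mL albumin and much less immunoglobulin G. After dilution, it contributes under 0.1 mg/mL albumin against about 7.5 mg/mL BSA from the diluent. Even doubling the patient's protein barely changes the mixture, and washing removes most of it before detection. Bridging antibodies might distort an occasional sample, but would have to be common and disease-specific to create the roughly 2.7-fold gap between our patient groups. That is unlikely, and spike recovery and dilution checks in each group would address it.

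Going back another step, the controls also cannot see which forms of NfM each disease releases. If cleavage separated the two epitopes more often in Alzheimer's disease, we would under-read that group. To explain the whole gap, though, it would have to lose over 60% of its signal relative to the other group. Fragmentation may affect absolute concentrations, but we have no reason to expect such a selective loss, and the observed ordering matches the established behaviour of neurofilament light chain.

We should therefore read this as a real difference in neurofilament release. Amyotrophic lateral sclerosis rapidly damages long, large-calibre myelinated axons that are packed with neurofilaments. Alzheimer's disease generally progresses more slowly and mainly affects synapses and cortical neurons with thinner axons, releasing less at any one time. The fourfold and 1.5-fold elevations most likely reflect the rate and type of axonal injury, rather than the total number of neurons lost or a process unique to either disease.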